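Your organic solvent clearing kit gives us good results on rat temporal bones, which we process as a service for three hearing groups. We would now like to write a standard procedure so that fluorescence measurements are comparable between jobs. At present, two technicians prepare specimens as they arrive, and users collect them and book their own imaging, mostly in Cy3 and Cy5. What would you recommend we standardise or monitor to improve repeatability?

The first thing to standardise is the time between clearing and imaging. Because users book their own sessions, this is probably your largest uncontrolled variable, and both dye signal and tissue background can change in solvent. Check whether your final medium is dibenzyl ether (DBE), in which the stria of pigmented mice can develop nonspecific Cy5 and near-infrared fluorescence after one to two weeks. Rats may differ, particularly albinos. We suggest requiring a booking before clearing starts, and imaging two to four days after final immersion.

1. Fix the preparation conditions. A reasonable starting point is PBS perfusion, 24 hours in 4% PFA at 4°C, and 10% EDTA at pH 7.4 to a defined endpoint, often two to three weeks for adult rats. Hold early arrivals in cold PBS with 0.02% azide.

2. Use one checklist for trimming, volumes, times and temperatures. Avoid rocking or shaking, which can rupture the organ of Corti. Record antibody and kit lots, and have both technicians periodically process paired ears.

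3. Date solvents on opening, keep them dry, and test any ether-based reagents for peroxides monthly. Issue specimens in full, light-protected, solvent-compatible vials marked with an imaging deadline.

4. Include a reference specimen and an unstained control with each job. Record strain and age, since strial melanin in pigmented rats can absorb light and add background, particularly at longer wavelengths.

5. Provide saved imaging settings covering objective, laser power, exposure, filters, step size and orientation. Check a stable fluorescent standard each session, and avoid saturated pixels.

6. Measure raw images at defined anatomical locations and similar depths, taking background from the same structure in an unstained control stored equally long. Chart reference signal and background by job, and investigate shifts beyond two standard deviations once you have a baseline.

Before finalising the procedure, image a few stained and unstained bones at 1, 3, 7, 14 and 28 days in both channels, with a spare imaged only at the end to separate ageing from photobleaching. Measure the stria separately. This will establish how wide your imaging window can be.

If users cannot commit to dates, offer imaging as part of the service, or trial clearing in ethyl cinnamate, which may allow several weeks' storage but leaves more strial pigment. For small expected differences, process all comparison groups together and report results relative to their own controls.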